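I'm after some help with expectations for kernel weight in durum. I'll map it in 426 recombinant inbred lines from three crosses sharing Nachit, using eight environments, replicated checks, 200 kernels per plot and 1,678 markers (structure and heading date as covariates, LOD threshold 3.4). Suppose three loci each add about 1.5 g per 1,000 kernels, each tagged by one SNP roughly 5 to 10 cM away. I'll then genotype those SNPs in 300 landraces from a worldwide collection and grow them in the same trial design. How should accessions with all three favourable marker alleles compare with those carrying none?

If the markers identified the causal alleles perfectly and the effects were additive, the difference would be about 4.5 g per 1,000 kernels. One might first worry that the loci are false positives, but you have stipulated real effects, and 426 lines in eight environments give good support for a trait this heritable. The difficulty is whether the marker associations carry beyond your three crosses.

In the inbred lines, a SNP 5 to 10 cM from a locus is a useful tag because only a few meioses separate each line from its parents. Roughly 83 to 91% of lines retain the parental combination. Worldwide landraces reflect thousands of generations of history. Even with selfing, enough recombination has accumulated that linkage disequilibrium is generally weak at that distance. The SNP allele that accompanies heavy kernels in your parents will often sit beside the other causal allele in a landrace, and some causal variants may be rare or absent in the collection. Growing the panel in the same thorough design will measure kernel weight precisely, but cannot restore that association.

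The marker classes could still differ because both SNP frequencies and kernel weight vary with geographic origin. Such a difference could go either way, so adjust for structure and kinship using genome-wide markers. To test the loci themselves, genotype densely across each interval and examine local haplotypes. Your present SNPs remain useful in progeny of the mapped parents.

Expect accessions with all three favourable marker alleles to be little or no heavier than those with none once ancestry is accounted for, with broadly overlapping distributions and a difference well short of 4.5 g, even though all three loci are real.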